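A vector's titre is meant to tell you how much to add to deliver a gene. For vectors wearing the BaEV coat, a titre from ordinary human cells mostly reports entry through the better of two receptors. Use cells that have only the other, and your harvest is a sliver of what you budgeted. Every later calculation inherits the conditions behind its first number.

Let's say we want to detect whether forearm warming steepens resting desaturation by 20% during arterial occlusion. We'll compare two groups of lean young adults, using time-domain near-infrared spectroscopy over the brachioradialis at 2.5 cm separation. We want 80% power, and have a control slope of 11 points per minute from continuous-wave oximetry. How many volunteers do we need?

Our first number also comes from a different system, and will size an experiment for that system. The slope is our titre, and changing instruments is changing cells, although the mechanisms are unrelated. A fifth of 11 is 2.2 points per minute, a larger effect than our device is likely to show. We could recruit too few and dismiss warming.

You can't carry desaturation rates between instruments, or assume that time-domain runs steeper. The sparse evidence says about 4 points per minute, making our effect 0.8. For the same absolute scatter, that takes seven or eight times as many people. But scatter may change with the device too, so pilot on your own, with muscle and spacing fixed. Fit first-minute slopes, and calculate the sample size from their standard deviation and 20% of their mean.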